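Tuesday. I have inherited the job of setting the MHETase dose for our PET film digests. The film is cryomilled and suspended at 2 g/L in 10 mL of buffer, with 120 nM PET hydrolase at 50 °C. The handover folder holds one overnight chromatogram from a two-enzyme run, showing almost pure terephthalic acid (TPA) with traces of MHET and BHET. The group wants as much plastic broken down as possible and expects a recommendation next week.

That clean chromatogram tells me that MHET is being consumed. Without a control, it cannot tell me whether more plastic dissolved. Free MHETase can drag on depolymerization from the beginning, even in small amounts, and its benefit has to wait until MHET would otherwise be inhibitory. I could see conversion decline with dose at 24 hours and find a middle dose winning near 48. So I first need the group to name a harvest time.

I will hold the hydrolase at 120 nM and add 0, 20, 40, 60 or 120 nM MHETase, in triplicate. I will sample at 12, 24, 36 and 48 hours, and keep going if the mixtures are still catching up.

Each vial starts with 0.020 g PET, so conversion is 192.2 g/mol times the moles of TPA plus MHET plus BHET, divided by 0.020 g, correcting for withdrawn aliquots. Purity is TPA over that molar sum, and multiplying the two gives TPA yield.

My deciding plot will show conversion divided by the same-hour conversion without MHETase, with one dose curve per time. Points under one mean net interference. I will read the dose from the harvest-time curve and verify it with a separately prepared series.

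Two controls will help explain the result. Catalytically inactive MHETase will show interference without MHET removal. Spiking hydrolase-only vials with realistic MHET levels, then subtracting the spike from the products, will show how much inhibition there is to relieve. Neither settles whether the helper covers the hydrolase's cleft or competes for the plastic.

If the group needs one-day runs, I can screen fusions with different domain orders and linkers against equimolar hydrolase over full time courses, expecting many to fail.

Results elsewhere disagree, so I must see the late benefit in my own vials before promising it. I will retest if we raise the solids.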